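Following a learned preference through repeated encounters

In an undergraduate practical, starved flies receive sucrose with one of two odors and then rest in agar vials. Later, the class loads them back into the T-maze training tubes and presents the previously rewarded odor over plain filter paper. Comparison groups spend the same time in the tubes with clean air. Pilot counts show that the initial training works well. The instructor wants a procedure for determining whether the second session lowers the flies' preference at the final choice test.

Keep the second session in the maze as planned, and match airflow, timing and handling between the odor and clean-air groups. That comparison separates the effect of the odor from disturbance and ordinary forgetting.

A move to housing-type agar vials is needed when the aim is to weaken memory with sucrose alone, because sugar offered in maze tubes tends to leave learned approach intact. This class presents the odor over plain paper, with no sugar. That is ordinary extinction, for which the maze is a standard way to deliver a controlled odor stream.

After the session, return all groups to sugar-free agar and test them at the same interval after training. Subtract the flies choosing the other odor from those choosing the previously rewarded odor, then divide by the total. Average two reciprocally trained sets for each replicate, and pool the class's work to reach about ten replicates per condition.

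If the clean-air groups remember and the odor-exposed groups score lower, report extinction of learned approach. The original memory may still be stored.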